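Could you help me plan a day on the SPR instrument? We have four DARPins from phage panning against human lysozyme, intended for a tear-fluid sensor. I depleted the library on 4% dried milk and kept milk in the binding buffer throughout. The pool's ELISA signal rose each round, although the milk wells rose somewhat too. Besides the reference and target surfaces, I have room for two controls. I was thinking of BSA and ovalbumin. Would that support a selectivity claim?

Give the first control surface to bovine α-lactalbumin. It is a milk protein with lysozyme's fold, despite modest sequence identity and opposite charge. Panning in milk can leave clones that bind it as tightly as the target, and your rising milk signal makes this check more urgent. BSA and ovalbumin could both pass such clones.

1. Obtain purified α-lactalbumin and record whether it is calcium-depleted. Put BSA on the remaining surface.
2. Immobilise the homologue and lysozyme at similar, low densities, since oligomeric binders on crowded surfaces give only apparent affinities.
3. Inject each DARPin in a twofold series from about 0.08 to 10 µM, adding lower concentrations if it saturates. Repeat with the parent scaffold.
4. Use one model for both proteins and divide the α-lactalbumin Kd by the lysozyme Kd. A result near one rules out a selectivity claim.

Homologue binding with BSA and the parent negative suggests a shared epitope, whereas BSA binding suggests stickiness. The evidence for this failure is limited, and clones can differ, so judge each by its own ratio.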